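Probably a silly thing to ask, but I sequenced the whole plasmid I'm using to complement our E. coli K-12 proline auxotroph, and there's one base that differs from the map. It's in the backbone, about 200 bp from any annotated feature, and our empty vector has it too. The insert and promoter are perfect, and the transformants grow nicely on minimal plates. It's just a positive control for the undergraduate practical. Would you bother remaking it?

No, I'd use it as it is. The empty vector has the same base, so it was there before your cloning and is either an error in the map or an old change in the backbone. Both turn up all the time with whole-plasmid sequencing. Your insert and promoter are correct and the plasmid complements, which is everything a positive control needs to do.

Note the difference on your map, save the sequencing file with it, and keep a glycerol stock for next year's class.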